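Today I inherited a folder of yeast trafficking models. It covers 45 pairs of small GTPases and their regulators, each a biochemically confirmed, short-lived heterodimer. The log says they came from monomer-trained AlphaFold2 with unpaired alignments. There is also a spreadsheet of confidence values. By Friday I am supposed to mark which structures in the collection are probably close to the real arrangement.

I should relax everything under constraints and judge it by the energy between the chains. Raw coordinates will not do, because one clash could swamp a good interface. That means FastRelax with backbone and side chains tethered to their input positions, ramping disabled and extra rotamers allowed. Then I will get the REF15 cross-interface energy from InterfaceAnalyzer and provisionally mark anything at or below about −16 Rosetta units.

Could interface pLDDT save me the trouble? It comes close to energy when only highly accurate models count as successes. I also want the roughly right ones, and those overlap more with failures in confidence. Failed poses often make hardly any contact, which probably gives energy its edge. I will note pTM above 0.8 as reassurance without requiring it.

Since other groups report mixed results, I need controls from solved GTPase complexes. I will compare the scores on those, maximise sensitivity plus specificity, and bootstrap by complex. My marks will mean "probably correct", with no claim to identify each pair's best model.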